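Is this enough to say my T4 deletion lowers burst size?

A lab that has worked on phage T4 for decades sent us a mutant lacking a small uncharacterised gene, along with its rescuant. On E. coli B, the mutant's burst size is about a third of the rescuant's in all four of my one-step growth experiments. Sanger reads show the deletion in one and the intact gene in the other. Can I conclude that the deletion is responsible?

Not yet, because you haven't tested whether those phages match outside that gene. Picking plaques fixes stray variants, propagation adds others, and labels get swapped. A supposed viral pair can be a dozen or more protein changes apart with perfect Sanger results. Your four experiments would all inherit those changes. How often this happens is poorly known, so check your own tubes.

Send DNA from the assayed lysates for whole-genome sequencing, with the parent if you can get it. Map the reads to one T4 reference, confirm the deletion endpoints, and look for substitutions, indels, missing segments and foreign sequence. For each variant, note its coding effect and divide supporting reads by total reads there. Intermediate values suggest a mixed lysate.

Then compare the lists. If only the deletion distinguishes them, your conclusion holds, although it could act through a neighbouring gene. Extra differences may be harmless, but they call for rebuilding from one clone and resequencing. For now, report the threefold difference and say that mutations beyond the verified locus haven't been excluded.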